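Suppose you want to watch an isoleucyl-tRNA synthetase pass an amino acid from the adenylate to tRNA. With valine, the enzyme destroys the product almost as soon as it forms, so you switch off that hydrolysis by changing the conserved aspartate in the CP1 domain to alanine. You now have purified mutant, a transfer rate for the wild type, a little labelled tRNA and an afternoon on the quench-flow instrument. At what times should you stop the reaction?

Most of you would reuse the wild-type times, since the editing site is a long way from the synthetic site. But this substitution can slow synthesis severalfold despite the distance, for reasons we don't know. Your points could all land on the early part of the curve, leaving both amplitude and rate poorly defined. The *E. coli* mutant does keep its transfer rate, but you cannot count on that in other orthologues.

So plan for a slower enzyme. If yours is a eukaryote-like bacterial synthetase, guess one third of the wild-type rate. Otherwise, allow for anything from no change to fivefold slower. Sluggish steady-state charging is a warning, but it cannot give you the transfer rate, because product release may limit turnover.

Now test your guess. Preform the enzyme-bound adenylate and mix it with limiting labelled tRNA. Calculate the wild-type half-life, 0.693/k, and quench one sample at three of those half-lives and another at about forty. Subtract background, divide the first by the second, and call that f. Unchanged transfer gives about 0.88, whereas threefold slower transfer gives 0.5.

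Next, estimate the mutant's rate as −ln(1 − f)/t, where t is the pilot time. Put your remaining samples at a quarter, a half, one, two and four mutant half-lives. Fit y = y₀ + A(1 − exp(−kt)), and make sure you reached the plateau. Repeat with twice the enzyme. If k stays the same, binding was not limiting.

If you then want to compare valine with isoleucine, measure both in the mutant, or you may mistake the mutation's effect for selectivity.

Remember that slower transfer is established for just one orthologue. The factor of three helps you choose your first time points. Never use it to correct a measured rate, and don't carry it over to other substitutions or other synthetases.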